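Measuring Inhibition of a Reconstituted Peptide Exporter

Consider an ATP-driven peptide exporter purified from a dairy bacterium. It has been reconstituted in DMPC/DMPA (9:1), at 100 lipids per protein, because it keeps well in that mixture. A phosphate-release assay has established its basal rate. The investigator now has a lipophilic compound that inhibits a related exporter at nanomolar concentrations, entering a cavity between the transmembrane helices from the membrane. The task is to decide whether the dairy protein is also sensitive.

A single assay at tenfold excess cannot rule sensitivity out. In short, saturated lipids, provisionally expect that dose to leave activity near the control, even for a susceptible protein. A compound that arrives through the bilayer can need roughly thirty times the dose in DMPC/DMPA that it needs in a native-like mixture. Healthy basal activity gives no warning, so lipid and dose must be chosen together.

First, and most importantly, prepare a second reconstitution in lipids resembling the source membrane, also at 100 lipids per protein. POPE/POPG (4:1) approximates the E. coli inner membrane, and other organisms call for their own compositions.

Second, titrate both preparations from equimolar compound to at least a 300-fold excess. A series ending at 100-fold may miss the response. Hold preincubation constant, initially one hour at room temperature, and divide each rate by that of its own solvent control.

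Third, calculate the maximum membrane mole fraction of compound, R/(R + L), where R and L are moles of compound and lipid per mole of protein. Here a tenfold excess gives 9% and a 300-fold excess gives 75%. Inhibition at the latter loading could reflect aggregation or bilayer damage, so changing lipids is preferable to raising the dose.

Fourth, if potency differs, prepare protein-free vesicles in heavy water with about one compound molecule per five lipids. Record proton magic-angle-spinning NOESY spectra with mixing times of 50 to 400 ms. Weaker cross peaks to the acyl chains support poorer penetration, although mobility also affects intensity.

Finally, adopt the mixture that permits inhibition at a low dose, and carry that verified ratio into structural work. Confirm basal activity and the spectral fingerprint, and record a new inhibitor-free reference, because lipids alone can shift signals.

The thirtyfold figure is a rough guide to effective dose with little evidence behind it. Poor penetration is an unproven explanation, and the responsible lipid property is unknown. Do not extend the figure to detergent samples or to inhibitors that bind from water.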